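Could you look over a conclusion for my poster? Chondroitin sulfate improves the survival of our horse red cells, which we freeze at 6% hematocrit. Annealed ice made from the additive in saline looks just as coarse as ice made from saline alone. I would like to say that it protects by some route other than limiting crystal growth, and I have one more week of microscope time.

An additive that leaves ice unchanged in saline can still inhibit recrystallization when cells are present, so your conclusion is premature. Spend the week measuring grain size, G, in saline, additive, washed cells, and additive plus cells. Use the protective dose, 6% hematocrit in both cell groups, and at least three independent replicates.

If G(additive + cells)/G(cells) is clearly below both one and G(additive)/G(saline), report cell-dependent inhibition that may aid survival. Evidence for such effects is sparse, and an inactive combination would considerably strengthen your original conclusion.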